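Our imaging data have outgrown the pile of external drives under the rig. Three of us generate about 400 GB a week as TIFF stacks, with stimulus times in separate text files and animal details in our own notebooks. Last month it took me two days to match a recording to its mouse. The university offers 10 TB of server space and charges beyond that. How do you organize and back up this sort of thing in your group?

I'd put everything on the server, linked by one shared index. At about 20 TB a year, you'll fill the free space in six months, so price the archive tier now.

1. Give every mouse an ID, and name session folders by date, mouse and session number.
2. Keep stacks and stimulus files together, with raw data read-only and analysis separate.
3. Add one spreadsheet row per recording before leaving the rig, including mouse, genotype, treatment and path.
4. Automate nightly copies with checksums, and ask whether the server is backed up.
5. Compress losslessly, and move finished projects to the archive.
6. Keep a second copy elsewhere, and test a restore quarterly. A NAS in another building works if university storage is expensive.

Start with new recordings, then index old ones as needed.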